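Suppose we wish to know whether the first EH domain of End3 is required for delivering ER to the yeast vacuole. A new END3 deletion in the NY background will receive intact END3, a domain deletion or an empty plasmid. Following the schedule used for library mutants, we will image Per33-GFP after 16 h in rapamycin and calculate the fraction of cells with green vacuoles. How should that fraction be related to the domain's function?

Only living cells can report ER delivery. The measured fraction is roughly the surviving fraction multiplied by the delivery rate among survivors, so it tracks domain function only when survival is high. Fresh end3Δ cells suffer so badly over 16 h in rapamycin that dead cells prevent analysis. The library strain looks much healthier, though that comparison is unquantified and involves a single strain.

It follows that survival must be measured first. Count dead cells in two new knockouts after 3 and 16 h in 200 ng/mL rapamycin. If they die, shorten both the loss of function and the treatment. Deplete degron-tagged End3 and Pan1 with 250 μM IAA for 90 min, add rapamycin and score Atg40-Atg11 colocalization at 3 h. Include vehicle, pre-rapamycin and IAA-treated wild-type controls.

Why would one deletion give two phenotypes? Most likely the library strain gained a suppressor during passaging, though it could simply be the wrong strain. Background is excluded because both BY and NY remakes are sick.

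Keep the overnight design if your knockouts survive. Otherwise, move to 3 h and verify rescue by intact End3 before comparing domains.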